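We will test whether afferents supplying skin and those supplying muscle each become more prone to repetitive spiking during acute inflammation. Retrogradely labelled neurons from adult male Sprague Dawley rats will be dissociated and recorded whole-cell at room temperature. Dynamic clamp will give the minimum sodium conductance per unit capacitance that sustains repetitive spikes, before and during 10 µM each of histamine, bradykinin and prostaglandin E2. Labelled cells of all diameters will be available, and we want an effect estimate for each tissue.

A quick average dominated by small neurons could wrongly suggest that the mediators do little. It could also create an apparent tissue difference if one sample held more large cells. The threshold declines by a third or less in small neurons, but by roughly half to two-thirds in medium–large ones.

The primary population for both tissues will therefore be neurons above 30 µm with transient baseline spiking. Recruitment will allow for about 40% failing to spike repetitively at any tolerated conductance. Any small neurons will be reported separately.

In each condition, we will restore −65 mV and determine that condition's rheobase to 50 pA with 0.5 s steps. The threshold, g*, will be the lowest NaV1.3-like conductance producing more than three spikes during 2 s at rheobase, divided by capacitance.

Cells that spike repetitively in the mediators without assistance will contribute a g* of zero. Because zeros rule out log ratios, we will report the mean within-cell difference, baseline minus exposure, with a confidence interval for each tissue.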